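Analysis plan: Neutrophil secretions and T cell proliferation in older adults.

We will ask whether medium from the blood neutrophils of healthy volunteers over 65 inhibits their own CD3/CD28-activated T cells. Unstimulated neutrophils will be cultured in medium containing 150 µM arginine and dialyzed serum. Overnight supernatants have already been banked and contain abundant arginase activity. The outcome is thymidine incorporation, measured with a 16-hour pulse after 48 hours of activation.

Conditioning time will be the primary predictor, and harvests will never be pooled. A small stimulatory factor appears within minutes, whereas arginase needs roughly 48 to 72 hours to dominate. We therefore expect the banked samples to enhance proliferation despite their enzyme activity.

Fresh cultures at 0.25, 1.25 and 5 million cells/ml will be harvested at 0.5, 24, 48 and 72 hours, with and without 1 mM nor-NOHA throughout. Inhibitor-only and arginine-free media will serve as controls. Arginine will be measured at harvest and after T cell culture.

For each donor, we will calculate R = sample counts / activated medium control counts. The crossover is the interval in which uninhibited R falls below 1, which may never happen at the lowest density. Inhibited R estimates available stimulation, and inhibited minus uninhibited R estimates the arginase effect. Increases require confirmation by dye dilution, and decreases require rescue with 1,000 µM arginine, which should overshoot control.

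Because the expected pattern has little independent support and may depend on dialyzed serum, we will also test complete serum.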